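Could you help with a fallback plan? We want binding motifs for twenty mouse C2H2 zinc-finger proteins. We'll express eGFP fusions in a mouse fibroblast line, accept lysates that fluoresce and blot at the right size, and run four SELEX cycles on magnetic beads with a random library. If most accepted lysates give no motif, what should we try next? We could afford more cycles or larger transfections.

Your acceptance test establishes that material is there, while your goal requires it to do something. Tests like that pass working and useless preparations alike, so they overstate how much you have to work with. Batches of antiviral interfering particles can have normal counts yet suppress virus poorly, probably because particles lacking the interfering genome segment still get counted.

Fluorescence and bands are your particle counts. Trusting them, you could spend the budget on more of an unproductive preparation, then dismiss real DNA binders.

I would change the protein source first. For human zinc-finger arrays, wheat germ extract yields motifs roughly half the time, against one in six for human cell lysate and one in ten for E. coli-based translation. Nobody knows why, and for mouse proteins the advantage is a suspicion to test.

Move several failed inserts and two known binders into an SP6 wheat germ vector with N-terminal eGFP. Allow 5 µL of coupled transcription-translation reaction per selection per cycle, and run matched lysates in the same batch. If the advantage carries over, wheat germ should give more reproducible motifs. Choose your source on that count, and use fluorescence and blots only to catch failed expression.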